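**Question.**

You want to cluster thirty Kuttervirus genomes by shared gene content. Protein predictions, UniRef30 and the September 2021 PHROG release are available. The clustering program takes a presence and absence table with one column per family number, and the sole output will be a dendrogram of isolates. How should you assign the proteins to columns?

**Model answer.** This involves classifying proteins by their best database match, which can spread one faulty description through many genomes. For that to happen, however, a family's name must be taken as its members' function. Thus phrog_800, labelled "terminase small subunit", would be credited with packaging, although a separate terminase pair, its neighbours and its structural matches indicate that it is probably a deoxynucleoside kinase. A functional annotation should override that label.

This table contains only family numbers. Two genomes share phrog_800 whatever its protein does, and renaming it would change no cell.

The ordinary search is therefore sufficient. Build HHblits profiles against UniRef30, compare them with PHROG, and accept the best hit with probability of at least 80% and E-value of at most 1e-4. Enter each family as present or absent, phrog_800 included, and cluster.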